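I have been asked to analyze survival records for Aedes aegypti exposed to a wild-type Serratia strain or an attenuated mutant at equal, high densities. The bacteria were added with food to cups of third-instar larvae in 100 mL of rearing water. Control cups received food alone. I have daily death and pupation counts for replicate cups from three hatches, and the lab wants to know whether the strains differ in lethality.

A hasty verdict that thirst had distorted this comparison would be wrong. That problem arises when adults have only dense bacterial sugar to drink, which can make a mild strain look disproportionately harmful and calls for a separate water feeder. These animals are larvae living in water, so it does not apply. I will go ahead with the ordinary analysis, plotting cumulative deaths against the controls and comparing strains in a survival model that accounts for cup and hatch, with pupation treated as a competing outcome.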